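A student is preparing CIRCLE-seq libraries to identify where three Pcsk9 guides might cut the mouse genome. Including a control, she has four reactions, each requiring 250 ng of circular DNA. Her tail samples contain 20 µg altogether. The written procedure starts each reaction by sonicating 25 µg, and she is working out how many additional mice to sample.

Question 1. Why is it premature to conclude that she needs 100 µg?

Answer. That total assumes that only 1% of the input can become circles. Yield can change greatly with the fragmentation method, and enzymatic digestion can make a few micrograms sufficient for a reaction. She should test it before sampling more animals.

Question 2. What should she do at the bench?

Answer. She should replace sonication with a fragmentation enzyme mix, timing it on similarly extracted spare DNA to average 300 bp. She then digests 3.5–4 µg in EDTA-free buffer, completes the remaining circle preparation as written, and measures what survives Plasmid-Safe DNase. This check matters because the advantage is not well replicated and may vary between laboratories.

Question 3. Which outcome would justify more tissue?

Answer. Required input equals 250 ng times four, divided by recovery, where recovery is circle mass over starting mass. Her 20 µg therefore suffices at 5% or better, provided she keeps the pilot circles. Only a lower recovery calls for further sampling.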